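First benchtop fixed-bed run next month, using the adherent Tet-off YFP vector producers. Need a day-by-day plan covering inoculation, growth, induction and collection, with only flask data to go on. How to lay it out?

I'd plan about ten days, with four for growth, one for induction and five for collection. Scale your flask conditions by surface area, keeping the same cells and medium per cm². Start expanding in dox two weeks ahead, aiming for 30% spare cells. On day minus one, calibrate the probes and equilibrate the bed overnight in medium at 37°C, pH 7.2 and about 50% dissolved oxygen.

On day zero, inoculate in dox at your flask density, or around 20,000 to 30,000 cells/cm², using the manufacturer's seeding agitation. Expect at least 80 to 90% to leave suspension within four hours, and check circulation and bed wetting if they don't. Seed companion flasks from the same suspension.

On days one to three, measure glucose and lactate daily, and count nuclei from carrier strips if accessible. Exchange or recirculate medium with dox to keep glucose above 1 to 2 g/L and lactate below about 20 mM.

Induce around day four, at your best flask density, typically 150,000 to 200,000 cells/cm². Without strips, estimate this from glucose consumption calibrated in your flasks. Drain and refill promptly with warm dox-free medium, changing the medium in the lines and reservoir too. At around 1 ng/mL dox, don't rinse the bed. Medium changes dilute the drug enough, and washing may give an earlier peak at the expense of later harvests. Lines can differ, so check beforehand that yours induces in unrinsed flasks, especially if you use much more dox.

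On day five, discard the medium and refeed. On days six to ten, collect daily, or perfuse into a bottle at 4°C if the vessel can't hold a day's medium. Start at 0.1 to 0.2 mL/cm² per day. Clarify each collection at 0.45 µm, record its volume, and freeze samples to titer together. Continue to the end unless the cells crash, since the peak may come later than in flasks.

Compare total TU/cm² with the companion flasks, allowing for a lower yield first time. A late rise suggests dox carryover, which only needs fixing if the total suffers. An early collapse suggests overgrowth or underfeeding, and poor yields in both point to cells or medium. Beforehand, do a water run to measure how much liquid stays behind after draining.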